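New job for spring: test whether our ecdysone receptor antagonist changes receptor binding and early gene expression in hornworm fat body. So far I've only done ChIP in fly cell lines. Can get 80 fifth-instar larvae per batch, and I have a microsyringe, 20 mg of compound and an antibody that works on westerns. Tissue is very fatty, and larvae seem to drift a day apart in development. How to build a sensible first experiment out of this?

I'd use the first batch to find a dose that blocks a controlled 20-hydroxyecdysone (20E) challenge by qPCR, and work out ChIP on spare larvae.

- Resynchronize at ecdysis to the fifth instar, then use weight-matched day 2 larvae, before endogenous ecdysteroids rise.
- Run six groups of eight: vehicle, 20E alone, top antagonist dose alone, and 20E plus antagonist at 0.3, 3 or 30 µg/g. These exploratory doses need about 2 to 3 mg.
- Chill larvae and inject at a proleg base, keeping DMSO matched and around 1 µl/g or less. Give 20E at about 1 µg/g an hour later.
- Dissect after another three hours. Measure E75 and MHR3 against two reference genes, and freeze the remaining tissue and some hemolymph.

If the antagonist alone induces these genes, compare hemolymph ecdysteroids with vehicle before calling it a partial agonist. Blocking a pathway in a whole animal can raise its upstream hormone, though it doesn't always and may not here.

For ChIP, start with 1% formaldehyde for ten minutes, quench, Dounce and pellet the nuclei cold. Remove the fat cap and wash twice in fresh tubes, since lipid hampers shearing. Aim for 200 to 500 bp.

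Western performance doesn't guarantee ChIP, so look for roughly fivefold enrichment at candidate E75 or MHR3 response elements over a negative region, with low IgG signal. If that fails, try adding DSG crosslinking or another antibody.

Then compare binding at the lowest effective dose in batch two, remembering that antagonists can block transcription without displacing receptor. If injections prove too variable, split each larva's fat body across treatments in culture.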